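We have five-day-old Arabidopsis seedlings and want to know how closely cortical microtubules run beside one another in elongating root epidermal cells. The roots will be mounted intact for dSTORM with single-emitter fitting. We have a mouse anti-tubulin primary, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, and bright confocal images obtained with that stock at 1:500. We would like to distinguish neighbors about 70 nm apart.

Begin with one camera frame. If a diffraction-limited area contains M dyes, each on for a fraction f of the time, then on average Mf emit together. Single-emitter fitting requires Mf to be well below one. Since f never reaches zero, heavily labeled bundles violate this condition.

Next, the wall restricts TIRF, so light must penetrate farther and also excites unfocused dye. Its glow adds to autofluorescence and enters the localization variance:

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²).

Here s is the point spread function's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Extra antibody raises M and b without raising N. When the second term dominates, doubling b nearly doubles σ, however good the confocal image looks.

It follows that we should remove label until filament continuity becomes limiting. Our 1:500 dilution gives 4 µg/mL, potentially a hundredfold excess.

1. Fix, lightly digest the walls, and lower autofluorescence with 1 mg/mL sodium borohydride for 20 minutes.
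2. Keep the primary near 1 µg/mL, since the secondary influences precision most.
3. Apply secondary at 0.04 µg/mL (1:50,000), alongside 0.02, 0.1 and 0.4 µg/mL, for three hours at 37°C. Wash and postfix.
4. Record 20,000-30,000 frames at about 20 Hz just below the critical angle, with drift beads and blinks spanning two to three frames.
5. Select the smallest σ compatible with continuous filaments. Haze calls for further dilution, while isolated blinks along broken tracks suggest too little label or damage.
6. Align about 30 isolated, point-like clusters. Their full width at half maximum should approach 2.35σ, ideally around 40 nm, enough to separate 70 nm neighbors.

The derivation gives the direction of change but cannot fix the concentration. Experience differs among laboratories, so verify the likely 0.04-0.1 µg/mL optimum with your own series.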